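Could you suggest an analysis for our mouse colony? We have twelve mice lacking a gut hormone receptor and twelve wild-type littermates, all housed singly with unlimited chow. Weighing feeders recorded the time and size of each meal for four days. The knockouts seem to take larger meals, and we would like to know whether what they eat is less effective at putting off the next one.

First estimate how much food each mouse holds when each meal ends, including what remains from earlier meals. Interval divided by meal size ignores those leftovers and spreads baseline waiting over the grams eaten, so larger meals alone could make your knockouts look deficient.

1. Set fullness to zero after a long pause. Across each gap between meals, calculate remaining = max(0, √fullness − k × gap/2)², then add the next meal's grams.
2. Choose one emptying constant k for both genotypes, using the value that best predicts held-out wild-type intervals.
3. Pair every complete interval with fullness at its start. Fit `interval ~ fullness * genotype + (1 | mouse)` separately for light and dark, carrying fullness across the changeover.
4. Compare slopes, which estimate delay per gram, and predicted intervals at matched fullness. The intercepts estimate baseline waiting.
5. Repeat at half and 1.5 times k.

Support in mice is only exploratory, so check the lines against moving averages and compare prediction errors with the ratio's. Measure emptying independently before attributing a difference to altered sensitivity.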